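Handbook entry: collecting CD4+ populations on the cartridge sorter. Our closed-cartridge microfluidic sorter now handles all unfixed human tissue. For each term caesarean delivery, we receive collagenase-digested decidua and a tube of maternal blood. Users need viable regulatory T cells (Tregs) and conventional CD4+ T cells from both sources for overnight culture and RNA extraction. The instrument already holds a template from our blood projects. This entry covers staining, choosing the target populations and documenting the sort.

A quick run on the blood template would leave some decidual Tregs behind, because they express CD127 and fall outside its gate. The collected cells could look pure yet represent only part of the population.

1. Stain for viability, CD3, CD4, CD25, CD26 and CD127. Include CD26 because it is low on Tregs and present on most conventional cells.
2. Reserve an identically digested aliquot. Surface-stain it, fix it, and stain for FOXP3 and Helios. This supplies a reference that live cells cannot give.
3. Plot CD25 against CD26 within live decidual CD4+ T cells. Select CD25-high CD26-low cells as Tregs, whatever their CD127 level, so that CD127-positive Tregs are retained.
4. Select CD25-low/intermediate cells as conventional, leaving a gap below the Treg gate to limit mixing.
5. Exclude no decidual cells by CD127, PD-1 or TIGIT. PD-1-high FOXP3-negative cells are probably conventional effectors, although this rests on expression data. Removing them favours resting cells and makes shared activation genes appear Treg-specific.
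6. For blood, keep CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells, since those gates work there.
7. Overlay the reference's FOXP3/Helios double-positive cells on the CD25/CD26 and CD25/CD127 plots. Purity is double-positive cells in a gate divided by all cells in it. Recovery is double-positive cells in that gate divided by all double-positive CD4+ cells. Set boundaries using both across several donors, because purity cannot reveal missing Tregs.
8. Restain a sample of each sorted fraction. Allow for roughly a fifth of the Treg fraction not being double-positive when interpreting its RNA.

The evidence is limited and other labs report mixed results, so confirm the advantage at step 7 before saving a new template. Repeat that check if the tissue, gestational stage or digestion changes. These markers do not establish suppressive function.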